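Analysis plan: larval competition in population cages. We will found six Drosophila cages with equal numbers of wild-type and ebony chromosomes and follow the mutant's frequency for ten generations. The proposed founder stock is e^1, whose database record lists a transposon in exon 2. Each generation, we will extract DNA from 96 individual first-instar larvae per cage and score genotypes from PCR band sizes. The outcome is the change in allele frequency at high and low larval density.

Before founding cages, we will amplify across the annotated site in dark e^1 homozygotes. This allele can yield wild-type-sized products, which would make carriers disappear from our counts. Results differ among laboratories, so our stock needs its own test.

If its band matches wild type, we will substitute e^11, which has a roughly 500 bp deletion and no detectable Ebony protein despite elevated mRNA. After locating the deletion, we will flank it, expecting 1,000 bp from wild type and about 500 bp from mutants. Scoring will begin once known heterozygous larvae show both bands.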